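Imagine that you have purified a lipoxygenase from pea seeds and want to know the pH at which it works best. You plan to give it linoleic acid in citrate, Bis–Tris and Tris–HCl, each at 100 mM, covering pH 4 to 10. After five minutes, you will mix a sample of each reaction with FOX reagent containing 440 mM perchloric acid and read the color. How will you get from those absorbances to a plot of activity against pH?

The amount of FOX color you get from a hydroperoxide depends on the buffer and pH it arrives in, even when the reagent has acid to spare. Put cumene hydroperoxide in 100 mM Tris–HCl, and with this reagent you get about twice the signal at pH 10 that you get at pH 8. In citrate or Bis–Tris, the climb with pH is nearer a fifth. Chloride from adjusting the buffer might bind iron and weaken the color, though that idea is untested.

Now think about what one standard curve would do. It would credit the enzyme with every difference in color response, and your peak could land at the wrong pH. Repeat the experiment, and you repeat the error. Those figures belong to cumene hydroperoxide, so you must find out how your pea enzyme's product behaves.

First, take that product and freshly dilute it to the same concentration in every buffer at every pH, making three tubes of each. Pick a concentration that reads well clear of the blank and stays in the linear range. Second, develop all the tubes with one batch of reagent, and subtract from each its own buffer's blank. Third, compare them with the buffer you meant to calibrate in. You put in equal amounts, so a difference beyond acceptable error tells you that the responses differ, though it does not tell you why.

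If they match, one curve will serve for those buffers, that reagent and that product. If they differ, your first move is to try a curve for each buffer at each pH. Make the standards from the very buffer batches used for the reactions, at the same strength. Fit only the straight region. Subtract the intercept from each blank-corrected reading and divide by the matching slope. Then calculate your activities from those concentrations, plot them, and pick the optimum.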